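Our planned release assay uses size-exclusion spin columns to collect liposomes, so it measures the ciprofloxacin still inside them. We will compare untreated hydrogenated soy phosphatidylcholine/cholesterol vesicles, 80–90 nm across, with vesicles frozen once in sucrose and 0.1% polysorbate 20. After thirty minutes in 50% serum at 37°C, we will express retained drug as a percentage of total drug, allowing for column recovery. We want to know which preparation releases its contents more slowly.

Drug can be missing from the vesicle fraction because it escaped during incubation or because it was already outside. Freezing with 0.1% polysorbate 20 frees about a fifth of it, so low retention can mimic fast release.

Let E0 and E30 be the percentages of total drug retained at zero and thirty minutes. Only E0 is available to escape during incubation. If a fraction f of it leaves, then

E30 = E0 × (1 − f).

Rearranging gives the percentage released from that pool:

100f = 100 × (E0 − E30)/E0.

Since percent free drug is R = 100 − E, this equals 100 × (R30 − R0)/(100 − R0). The burst is 100 − E0. Using E30 alone amounts to assuming that every preparation starts equally full.

Most of the burst appears only after freeze-thaw, so E0 must come from the thawed sample. Expect its corrected rate to be roughly half the unfrozen rate, even though it starts with less drug inside.

Run a zero-minute column for every preparation, include a surfactant-free frozen control, and report burst and corrected rate separately.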